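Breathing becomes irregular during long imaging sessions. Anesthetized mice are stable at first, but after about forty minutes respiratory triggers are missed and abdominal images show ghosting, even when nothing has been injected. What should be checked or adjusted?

The likeliest cause is gradual cooling with deepening anesthesia, so check rectal temperature and breathing rate when the trouble starts. Hold the mouse at 36.5 to 37.5 °C with feedback warming from induction. If breaths are slow and deep, reduce isoflurane in small steps, usually to 1 to 1.5%, aiming for 60 to 90 breaths per minute. Fast breathing with movement suggests anesthesia is too light.

If the chest moves regularly but the trace has faded, reseat the pillow below the sternum, tape it lightly, and reset the trigger threshold. Also check gas flow and nose cone position, and keep the neck straight.

Once breathing is steady, readjust the gating window to the expiratory pause. If gasping persists, stop and recover the mouse, and run abdominal scans first next time.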